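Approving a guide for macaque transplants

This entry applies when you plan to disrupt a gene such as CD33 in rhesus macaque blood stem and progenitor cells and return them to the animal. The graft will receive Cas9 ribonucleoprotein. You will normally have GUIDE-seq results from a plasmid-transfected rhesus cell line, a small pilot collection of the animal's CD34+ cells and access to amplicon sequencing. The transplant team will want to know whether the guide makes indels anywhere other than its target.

Base approval on both predicted and experimentally found sites, sequenced in the animal's CD34+ cells. In human CD34+ cells, an IL2RG guide looks clean at all its cell-line GUIDE-seq hits while editing sites that only prediction finds. Our grafts are made in much the same way, so we do not approve on the hits alone.

1. Search the rhesus genome for near matches to the guide. Use COSMID or an equivalent tool that supports the assembly, allowing up to three mismatches within the 19 PAM-proximal bases. This nominates sites regardless of what the cell line revealed.
2. Combine every candidate with every GUIDE-seq hit. Plan for dozens of amplicons, and keep candidates that were unedited in the line. Take most care here, because no later step can recover an omitted site.
3. Edit the pilot cells in replicate by the transplant protocol. The answer must apply to the cells and conditions used for the graft.
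4. Mock-treat cells from the same animal. Its own sequence variants and each amplicon's errors could otherwise be mistaken for editing.
5. Deep-sequence the complete panel. The indels of concern can be rarer than 1%, and negative results at highly ranked sites do not vouch for lower ones.
6. Mark a site as edited when it is reproducibly above its mock value. Requiring agreement between replicates guards against a single noisy library.
7. If any site is edited, repeat the pilot with high-fidelity Cas9, resequence all sites and confirm target disruption. This change brings the human IL2RG guide's off-target sites to background, whereas removing one nucleotide from the guide does not.
8. Once the panel is negative and target disruption is adequate, approve that guide and enzyme together. Enter "no detectable indels at the sites sequenced" on the transplant form, with the nuclease and detection limit.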